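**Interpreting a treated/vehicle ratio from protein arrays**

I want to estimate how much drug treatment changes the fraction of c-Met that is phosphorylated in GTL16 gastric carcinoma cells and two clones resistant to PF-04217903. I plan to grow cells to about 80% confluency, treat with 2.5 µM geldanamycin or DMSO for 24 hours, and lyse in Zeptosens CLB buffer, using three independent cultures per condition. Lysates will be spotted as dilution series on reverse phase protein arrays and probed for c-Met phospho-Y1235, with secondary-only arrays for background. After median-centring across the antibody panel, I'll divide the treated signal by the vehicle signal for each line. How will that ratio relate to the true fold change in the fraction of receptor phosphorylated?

Let's write down what the spot measures. Phospho-Y1235 signal is proportional to the amount of c-Met multiplied by the fraction phosphorylated. Our treated/vehicle ratio is therefore the fold change in that fraction multiplied by the fold change in receptor abundance. The second term cancels only if treatment leaves the amount of c-Met unchanged.

Here it is very unlikely to. Geldanamycin inhibits HSP90, c-Met depends on that chaperone, and 24 hours at 2.5 µM is ample for extensive degradation. For illustration, if receptor falls to 20% of vehicle and the surviving molecules are just as phosphorylated as before, we measure 0.2 when the true answer is 1. Receptor loss could thus account for most of the apparent effect. Phosphorylation of the remainder may also fall, but this antibody alone cannot separate the two. Nor can we assume equal degradation in the parental and resistant lines.

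Does median-centring rescue us? It corrects for overall loading, and cannot correct for selective loss of one protein. Geldanamycin also depletes many other signalling proteins, so the panel median may itself fall and push our ratio upwards. That would cancel the receptor loss only if the typical target fell as much as c-Met, which is unlikely for such a sensitive client.

So we should expect the ratio to be lower than the true fold change, probably severalfold, overstating dephosphorylation. We should probe the same lysates for total c-Met and divide treated phospho/total by vehicle phospho/total, using background-corrected signals in the linear range with the same loading correction. An immunoblot should confirm that the total antibody tracks mature receptor rather than precursor or fragments. If too little receptor remains at 24 hours to give a reliable denominator, we need earlier points, roughly one to six hours.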